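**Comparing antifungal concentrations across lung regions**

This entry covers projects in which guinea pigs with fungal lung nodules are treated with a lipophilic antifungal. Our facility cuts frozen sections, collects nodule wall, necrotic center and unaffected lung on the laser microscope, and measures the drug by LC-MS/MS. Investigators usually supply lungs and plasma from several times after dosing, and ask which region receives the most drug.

Never rank regions from laser samples alone. Recovery can differ enough between tissues to reverse their order. Matrix-matched calibrators and internal standards miss this because they bypass sectioning, dissection and release from tissue. Steps 1, 3 and 5 matter most.

1. **Split the tissue at collection.** For every animal and time point, set aside lung and cellular nodules for homogenization as well as sectioning. Trim the nodules, because attached lung distorts the reference.

2. **Test stability in each matrix.** Reproduce our actual handling, and limit time at room temperature. Speed helps, but it does not guarantee recovery.

3. **Determine a factor for each tissue.** Calculate f = laser concentration / homogenate concentration per animal, then its geometric mean and confidence interval. Evidence on typical factors is scant, so measure them for every compound.

4. **Fit time courses jointly.** Use dC/dt = k × (R × Cplasma − C), where C is tissue concentration, k is the equilibration rate constant and R is the tissue-to-plasma coefficient. Modeling homogenates as C and laser samples as f × C separates recovery from distribution.

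5. **Divide laser values by the matching f.** The nodule-to-lung ratio becomes the raw ratio × f(lung) / f(nodule). Propagate both uncertainties, since both factors are estimates. Skip correction if the methods agree.

6. **Give necrotic centers the closest tissue's factor.** They lack a reference of their own, so declare the assumption and see whether other plausible factors alter the conclusion.

7. **Graph both sample types by tissue and time.** Do this before and after correction, because leftover systematic gaps suggest that a constant factor does not suffice.

8. **Say what was scaled.** Note that whole nodules only approximate dissected walls. If homogenates or equivalent recovery evidence are unavailable, report where drug was detected, leave the ranking open, and withhold biological explanations.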